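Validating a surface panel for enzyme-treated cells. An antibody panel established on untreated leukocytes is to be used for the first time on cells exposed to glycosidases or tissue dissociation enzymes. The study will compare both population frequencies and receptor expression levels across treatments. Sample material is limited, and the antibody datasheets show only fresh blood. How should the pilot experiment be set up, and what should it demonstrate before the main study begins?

Split blood leukocytes from three donors into untreated, mock-incubated and enzyme-treated aliquots, saving study material for one final confirmation. Use about 200,000 cells per stain, test the intended digestion and twice its duration, and wash before staining.

The pilot should demonstrate the following against preset limits.

- The enzymes work, shown by lectin staining or tissue cell yield.

- Viability, absolute recovery and population frequencies match the mock.

- Quantified markers stay within about 20% of mock, using treatment-matched fluorescence-minus-one controls and one acquisition session.

- Antibodies remain saturating after treatment.

Watch CD4, CD8, CD56 and CD62L with proteases, and CD15 and CD43 with sialidase. Sialidase can also unmask human CD169, brightening clone 7-239 without adding receptor, so prefer 7D2 for abundance and check that it holds steady on your cells. If a marker shifts, try another clone or gentler digestion. If the shift persists, use that marker only for gating, provided populations still separate. Then lock the protocol and enzyme lots.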